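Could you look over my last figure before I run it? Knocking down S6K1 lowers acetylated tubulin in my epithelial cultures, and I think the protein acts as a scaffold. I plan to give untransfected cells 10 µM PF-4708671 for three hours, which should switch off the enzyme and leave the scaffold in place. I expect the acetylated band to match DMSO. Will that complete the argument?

I would expect a weaker band even if your scaffold idea is right. This drug leaves S6K1 inactive but hyperphosphorylated at Thr389, unlike stress, and the scaffolding job may belong to the dephosphorylated form. That model is tentative, so blot phospho-Thr389, phospho-S6 and acetylated tubulin from the same lysates, each against its total protein. Look for the first to rise as the others drop. A drop would not prove that catalysis is required, since you changed phosphorylation too. To distinguish them, compare rescue of your knockdown by kinase-dead, non-phosphorylatable and phosphomimetic S6K1.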